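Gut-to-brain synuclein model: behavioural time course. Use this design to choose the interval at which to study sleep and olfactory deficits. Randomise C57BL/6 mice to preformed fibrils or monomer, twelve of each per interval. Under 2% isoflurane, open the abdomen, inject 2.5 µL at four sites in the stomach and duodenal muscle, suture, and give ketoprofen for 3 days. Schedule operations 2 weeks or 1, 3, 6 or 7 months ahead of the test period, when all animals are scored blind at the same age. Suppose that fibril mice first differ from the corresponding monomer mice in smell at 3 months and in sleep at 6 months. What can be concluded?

Preformed fibrils act as seeds that recruit the mouse's own α-synuclein into aggregates. After injection into the gut wall, pathology can pass along the vagus to the brainstem and then to more distant regions over weeks to months. Monomer supplies the same protein without the seeds, so the fibril effect at each interval is the difference from monomer mice operated on at the same time.

Staggering the operations does mean that some mice are tested two weeks after laparotomy and others after seven months. Could incomplete recovery create the apparent time course? Pain, inflammation and disturbed gut motility can affect sleep and performance in smell tests, but each fibril group shares its anaesthesia, incision, injections, ketoprofen and recovery time with its own controls. Surgical effects are also strongest early and fade over days to weeks, whereas these differences are absent early and emerge months later. Recovery from surgery therefore does not explain them. Testing everyone blind, at the same age and in the same period, also removes age at testing and drift in scoring as explanations.

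The result supports the conclusion that gut injection of fibrils causes delayed olfactory and sleep deficits, with the olfactory deficit detectable first. At the resolution of this schedule, and with twelve mice per group, the change in smell becomes measurable between 1 and 3 months after injection, and the change in sleep between 3 and 6 months.

Use 3 months as the earliest tested interval for studying olfaction, and 6 months for sleep. If one cohort must serve for both, choose 6 months, using the 6- and 7-month scores already collected to confirm that the deficits persist. Keep a monomer group operated on alongside the fibril group at whichever interval is chosen.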